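Anyone testing an antiviral coating would assume that bare stainless steel does nothing to a virus. During long wet contact, however, steel alone can remove most recoverable infectivity, so a working coating scores no better than its support. An inert plastic surface reveals that both are active.

Malaria researchers can be misled similarly when they deplete a transport protein by withdrawing a drug. Engineered parasites kept on the drug may already transport poorly, possibly because expression is incompletely restored. The protein then seems unimportant until the unmodified parent is measured.

In both cases the reference has moved in the same direction as the test, and the comparison erases whatever they share.

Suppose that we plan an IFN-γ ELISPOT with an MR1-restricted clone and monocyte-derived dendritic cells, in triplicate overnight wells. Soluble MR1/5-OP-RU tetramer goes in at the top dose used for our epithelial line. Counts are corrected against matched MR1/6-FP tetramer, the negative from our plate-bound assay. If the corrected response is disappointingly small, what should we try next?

This baseline is itself a treatment, and any response it provokes is deducted from the result. The 6-FP wells correspond to the steel and the drug-maintained parasites, while nothing corresponds to the plastic or the parent. A good clone could be discarded as weak, and adding more tetramer could narrow the gap further.

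MR1/6-FP that is silent on a plate can stimulate at high concentrations when given to dendritic cells. The evidence comes from one clone, and the cause is unknown. Unlike an impaired parasite line, this control may need only dilution.

1. Use dendritic cells plus T cells, without tetramer, as background.
2. Titrate both tetramers at matched doses, from well below 0.1 pM to the original dose. Expect half-maximal 5-OP-RU responses around 0.2–1 pM.
3. Plot 6-FP separately, looking for a late upturn.
4. Work where 5-OP-RU gives a clear, unsaturated response and 6-FP stays at background.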